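When you move a tagged lanthipeptide between synthetases in E. coli, the tags can decide whether you get a protease-resistant ring. A FLAG/His6 reporter with a factor Xa site inside its intended ring is largely resistant when made with the NisA leader and NisBC. The same core gives no resistant product with the ProcA leader and ProcM, despite ProcM's promiscuity. If you exchange only the leader and enzyme, you can end up abandoning a working synthetase or redesigning a usable ring.

With ProcM, replace FLAG with HA and keep His6. In this reporter, the swap takes resistance from none to detectable, though you should not count on complete cyclization.

The likely explanation is that the enzyme meets the tags as part of its substrate, and FLAG's dense charge hinders ProcM where the more neutral HA does not. FLAG's particular sequence or local conformation could be responsible instead, so judge a tag by how it performs rather than by charge alone. Which modification step goes wrong is unknown.

Keeping FLAG is right for this reporter with NisBC. It is also right when you make the ring chemically or attach the tag after cyclization, because no synthetase meets the tag.

The effect is not established for other cores, tag positions, charged tags or synthetases. For a new ProcM construct, start with HA anyway if either tag would serve. If you need FLAG, or are moving to another enzyme, run FLAG and HA versions together, each with and without the synthetase.

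If your ring spans a factor Xa site and has a tag on each side, capture the peptide by one tag and detect the other. Factor Xa separates the tags on a linear peptide, while a thioether bridging the cleavage site keeps them linked. Confirm that both versions give a good undigested signal, then calculate percent resistance as 100 times the digested signal divided by the mock-digested signal. Changing either ring-forming residue to alanine gives a further negative control.

Keep FLAG if it gives comparable enzyme-dependent resistance, and switch if only HA works. If neither works, test the enzyme on a natural substrate and check your peptide for dehydration, which removes 18 Da per site.

Whenever you change synthetase, reconsider the tags along with the leader, and when you move this kind of reporter to ProcM, build it with HA in place of FLAG.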